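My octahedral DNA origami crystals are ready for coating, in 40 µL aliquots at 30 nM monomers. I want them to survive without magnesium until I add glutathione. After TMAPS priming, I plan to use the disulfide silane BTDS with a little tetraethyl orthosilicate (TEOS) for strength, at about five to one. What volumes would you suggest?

Drop the TEOS. Even that little can make the shell resist glutathione, probably because it forms a permanent network first. Use a generous dose of the slower BTDS instead.

Shake each aliquot with 0.75 µL of TMAPS (1:9 in methanol) for 30 minutes at 4°C. Add about 1.9 µL of neat BTDS, step up to room temperature over roughly eight hours, and shake overnight.

Reports are few and mixed, so verify that crystals survive magnesium removal unless first given three hours in fresh 10 mM glutathione.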